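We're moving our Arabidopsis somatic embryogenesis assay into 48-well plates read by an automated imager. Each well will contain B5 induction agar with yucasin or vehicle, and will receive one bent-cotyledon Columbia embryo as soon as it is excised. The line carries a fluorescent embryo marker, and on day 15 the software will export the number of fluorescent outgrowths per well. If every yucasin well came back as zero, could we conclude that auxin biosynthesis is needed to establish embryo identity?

No, because your software would return the same zero for a dead explant as for a living one that made no embryos. Death is what you should expect with this loading schedule. These embryos all die when they go directly from dissection onto yucasin, probably because exposure starts so early, whereas a first day without it lets them survive well enough to assay.

Lay out three sets of wells from a single dissection. One gets yucasin from loading, one gets the same dose after a day on inhibitor-free induction agar, and one gets matched vehicle throughout. Move every explant to a fresh well on day 1 to equalize handling. Add brightfield images on days 7 and 15, and enter survival and growth beside each well's count.

Should both yucasin sets die, try less inhibitor or a new stock. Should the vehicle set die too, check the transfers, agar and solvent. If everything survives, direct loading is fine at that dose. If only the directly exposed set dies, build the one-day preculture into your workflow and draw your conclusions from wells with living, growing tissue.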